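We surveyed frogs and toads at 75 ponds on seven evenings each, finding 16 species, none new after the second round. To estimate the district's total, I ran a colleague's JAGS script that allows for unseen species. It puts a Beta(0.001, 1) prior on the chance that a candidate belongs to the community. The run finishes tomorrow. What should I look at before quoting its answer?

Check completeness first by averaging [1 − ψ(1 − (1 − p)^7)]^75 across your fitted distributions of occupancy ψ and detection p. A result near zero means almost no species escaped you. That is precisely when this augmented model's inclusion indicators mix slowest, and richness R-hat can top 1.5 or reach infinity. Patchier surveys usually avoid this, at the price of vague, often excessive totals.

Simply running longer may achieve little. Restart with differing indicators, because chains parked at 16 can look convincing. View each richness trace, evaluate the hyperparameters separately, and mention continued sticking when quoting the total.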